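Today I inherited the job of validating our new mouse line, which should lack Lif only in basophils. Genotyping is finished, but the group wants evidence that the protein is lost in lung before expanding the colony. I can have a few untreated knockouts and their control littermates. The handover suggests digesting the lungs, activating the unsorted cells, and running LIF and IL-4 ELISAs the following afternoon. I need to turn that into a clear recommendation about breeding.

I must first get control lungs to release LIF, using the anti-FcεRIα antibody MAR-1 at 1 µg/mL and stopping at 3 hours. Without that positive signal, a blank knockout well means nothing.

There are two ways I could make a normal mouse resemble a knockout. One is reaching for Ba13, the CD200R3 antibody, which at the same dose can leave LIF, IL-4 and oncostatin M unchanged in lung digests despite expression of its target's transcript. The other is waiting until the next afternoon. At 24 hours, MAR-1 wells would still have raised IL-4 but no LIF above background, which is just the pattern I expect from deletion.

Reports from different groups conflict, so I'll check the two antibodies and the two harvest times on wild-type tissue before spending any knockouts.

Then I'll seed a million unprimed cells per well from each animal, with MAR-1, isotype and medium conditions, and count basophils by flow. I'll support expansion if controls show induction of both cytokines while knockouts keep IL-4 and lose LIF. If controls show no LIF induction, I'll call the test inconclusive.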